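Setting the BMP-4 dose for inner ear organoids

When making inner ear organoids from human pluripotent stem cells, you might expect each cell line to need its own day 0 BMP-4 dose and a published concentration to carry over between bottles. Yet with a single lot, the same dose works across a range of healthy lines. It is less certain, but changing lot or supplier can shift the dose as much as sixteenfold, from 1.25 to 20 ng/mL, while the epithelial thickness that signals success stays the same. Preparations may differ in biological activity, but that explanation isn't established, and differences in reconstitution or storage could also be responsible.

The day 0 dose controls both otic induction and the thickness of the aggregate's outer epithelium on day 3. More BMP-4 makes this layer thinner. Area and circularity respond less consistently across lines.

Aiming for a layer about 36 µm thick, give or take about 6 µm, is a workable way to choose the dose. When starting out or changing lot or supplier, run 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL. On day 3, image about ten aggregates per dose and average the thickness at three positions on each. Go higher in dose if the layer is too thick and lower if it is too thin. Do not measure later, because in about half of lines the aggregates become too dense to show the layer. For a new healthy line with a calibrated lot, start from your existing dose.

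The target applies to healthy lines grown as 3,500-cell aggregates, formed two days before day 0 and then placed in E6 medium with 2% Matrigel, 10 µM SB431542 and 4 ng/mL FGF-2. Don't assume that it transfers to disease lines or to other aggregate sizes or media.

Results differ between labs, so check on your own cells that the target holds and that one dose suits your different lines. Keep every dose in your titration until day 21, count the aggregates with otic vesicles that stain for CDH1, TFAP2A and SOX10, and see whether the best dose gave about 36 µm on day 3.

When you change BMP-4 lot or supplier, set the dose by titration, using day 3 thickness as the early guide and otic staining to decide.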